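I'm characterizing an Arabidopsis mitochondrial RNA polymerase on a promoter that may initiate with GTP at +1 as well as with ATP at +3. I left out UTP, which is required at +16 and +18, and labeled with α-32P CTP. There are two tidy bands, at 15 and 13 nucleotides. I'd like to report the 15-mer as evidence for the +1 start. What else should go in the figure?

Add evidence of that band's 5′ end. RNA begun at +3 can leak through +16 and stall before +18, also giving 15 nucleotides, so your gel could look this way with no +1 initiation.

Run separate reactions labeled with γ-32P ATP and γ-32P GTP. Skip phosphatase, and include inactive polymerase to check for kinase labeling. The ATP lane matters most, because label in its 15-mer exposes RNA from +3. GTP label there supports +1 initiation but allows a mixture. Meanwhile, report +1 usage as lying between zero and its apparent share.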